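A western blot is meant to measure how much protein a tissue contains. In fly fat tissue, however, an introduced gene's product may accumulate in only a minority of cells. The blot averages them with their quiet neighbours and understates their response.

Similarly, the logrank test compares survival across whole lifetimes. In worms kept at 25°C, diet mainly changes early deaths, and later deaths can wash out the difference. In both cases, one summary buries an effect confined to one part.

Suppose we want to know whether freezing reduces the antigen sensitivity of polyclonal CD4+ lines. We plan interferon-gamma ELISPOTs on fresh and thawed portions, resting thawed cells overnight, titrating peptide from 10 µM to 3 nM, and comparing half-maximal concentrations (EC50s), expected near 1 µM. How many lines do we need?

Before counting lines, identify what the readout merges.

| Summary | Affected part | Masked by |
|---|---|---|
| Blot signal | Responding cells | Quiet cells |
| Logrank test | Early deaths | Later deaths |
| EC50 | Possibly rare, sensitive clones | The remaining clones |

EC50 follows the majority. Losing a tenth of the responders, even if they are a thousand times more sensitive, would move it only from about 0.8 to 1 µM. Freezing could pass as harmless despite generous replication.

Such clones show up as a low-dose tail, so first run a pilot reaching 10 pM, with duplicate wells of 30,000 cells and several no-peptide wells. Record the lowest concentration giving at least twice background. Thawing could raise this endpoint just by reducing spot numbers, so check backgrounds and compare curves scaled to their own maxima. Then prespecify the endpoint as primary, and calculate the number of lines from the spread of its fresh-versus-thawed differences.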